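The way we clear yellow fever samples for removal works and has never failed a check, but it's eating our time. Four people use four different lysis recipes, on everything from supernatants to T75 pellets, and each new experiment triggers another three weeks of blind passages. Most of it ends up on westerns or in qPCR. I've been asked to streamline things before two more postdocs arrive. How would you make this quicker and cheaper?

I'd cut down to two shared methods, validate each once at its worst case, and get biosafety approval to release samples on a checklist. Dropping the per-experiment passages is your big saving.

1. For qPCR, use TRIzol LS at three volumes per volume of supernatant, or TRIzol at 1 mL per 5 to 10 million cells, for 10 minutes. Column kits suit high throughput better, but validate the buffer and ethanol together, since buffer alone can leave live virus.
2. For westerns, use Laemmli at 2% final SDS for 10 minutes at 95°C. Add a cooler version only if a target aggregates, and validate it separately, since SDS alone may not be enough.
3. Validate your highest titre, serum content and cell load with the least buffer and shortest time, typically in three independent runs. Include both supernatants and pellets, because a buffer that kills free virus can leave infected cells infectious. Your existing records may cover some of this.
4. Remove the lysis reagent before passaging, and include untreated virus, uninfected lysate and a low-dose spike to show you could detect survivors.
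5. Write those limits into one SOP, logging input, volume, time, temperature and operator for each batch.
6. Retest only for changes outside those limits and at an agreed review interval.

Split T75 pellets to fit a fixed cell limit per tube, so your largest samples don't dictate everyone's reagent use. Each new postdoc can then qualify with one supervised run.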